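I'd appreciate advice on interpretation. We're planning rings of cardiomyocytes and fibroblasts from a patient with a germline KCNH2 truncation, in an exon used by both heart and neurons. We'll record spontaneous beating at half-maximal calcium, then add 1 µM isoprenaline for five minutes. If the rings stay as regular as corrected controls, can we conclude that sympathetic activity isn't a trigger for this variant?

You would be drawing a broad negative from a preparation that lacks part of the natural stimulus. Anything that acts only in the presence of that part will appear to do nothing, however reproducibly you measure it. Microbiologists meet this when an antifungal fails against Cryptococcus in ordinary air but works at the carbon dioxide level of tissue.

Your bath supplies beta-receptor stimulation, but omits neuronal firing, local release and co-transmitters. Your patient's nerves carry the truncation too, so you could dismiss a real trigger. Regular beating would describe only the muscle's response to isoprenaline.

Some KCNH2 variants make sympathetic neurons hyperactive. Their tissues grow more regular in isoprenaline, yet become irregular when the neurons fire, and propranolol doesn't prevent it. Whether yours does this needs testing. Fuse day-40 patient-derived sympathetic organoids to four-week rings, and culture for six weeks. Include fully corrected tissues, and corrected muscle with patient neurons to isolate the nerves' contribution. Record a baseline, add 100 nM atropine and then 30 µM nicotine, and compare interbeat variability during the first 30 seconds, checking the traces to distinguish extra beats from smooth acceleration.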